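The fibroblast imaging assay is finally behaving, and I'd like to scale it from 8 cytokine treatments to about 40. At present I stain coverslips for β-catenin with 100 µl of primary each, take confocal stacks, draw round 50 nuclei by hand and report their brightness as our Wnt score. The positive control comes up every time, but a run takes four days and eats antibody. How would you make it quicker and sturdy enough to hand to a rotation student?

I'd move to 96-well plates and automate the scoring, but change the score first. TGFβ can raise β-catenin throughout a fibroblast without activating Wnt transcription, so brightness can give false hits even when your positive control works. The nuclear:cytoplasmic ratio cancels a proportional rise.

1. Seed about 5,000 cells per well in black, optical-bottom plates, filling the outer wells with PBS. Two plates hold 40 treatments in duplicate, with six vehicle and six positive control wells each, plus secondary-only wells.
2. Keep your staining conditions, adding a whole-cell stain, but use a multichannel pipette and 30 to 40 µl of primary, sealed overnight. Try two further dilutions, since titration may save the most antibody.
3. Take six to nine single-plane fields per well at 20x, using a plate imager or motorised confocal with fixed exposures.
4. Segment nuclei and cells in CellProfiler, shrinking the DAPI masks slightly. Subtract each compartment's secondary-only background, then divide nuclear by cytoplasmic mean per cell. Report each well's median ratio and both intensities relative to same-plate controls. Keep cell counts to flag toxicity.
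5. Rerun your original eight treatments with both scores, checking that the positive control raises the ratio, then have the student run a control plate. Give them a saved pipeline and a pass rule, ideally Z′ above 0.5.

Run three independent experiments with shuffled layouts. TGFβ's effect on Wnt varies between cells and the ratio may miss weak activation, so check hits and brightness-only rises by AXIN2 qPCR.

If you lack automated imaging, a TCF/LEF luciferase reporter is quick and needs no antibody, provided your fibroblasts transduce well. Otherwise, use qPCR directly on cell lysates.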